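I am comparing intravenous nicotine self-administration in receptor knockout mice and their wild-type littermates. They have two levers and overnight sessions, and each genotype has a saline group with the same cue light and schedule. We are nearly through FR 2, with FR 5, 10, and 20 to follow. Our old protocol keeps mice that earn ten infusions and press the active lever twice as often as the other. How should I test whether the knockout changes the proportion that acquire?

At low ratios, a mouse can collect a good deal of nicotine by working both levers, and its preference may emerge only when drug takes more effort. Overnight, even a saline mouse may collect ten infusions. Your protocol could therefore reject real acquirers while setting an uninformative intake bar.

First replace the ten with each genotype's upper 95% saline confidence limit, mean + t × SD/√n, using n controls and n − 1 degrees of freedom. Assess intake and the 2:1 preference over matching, rolling three-session windows.

Most importantly, after checking patency, send mice that pass intake but lack a preference on to FR 5 and beyond with the full qualifiers. Choose an escalation window now, and count those reaching 2:1 in it as late acquirers. Leave the intake bar behind at that stage, since higher prices reduce consumption. The remaining patent mice are non-acquirers.

Compare genotypes after FR 1, after FR 2, and with late acquirers included. This approach rests on limited rat evidence, so check how often your saline mice would qualify too.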